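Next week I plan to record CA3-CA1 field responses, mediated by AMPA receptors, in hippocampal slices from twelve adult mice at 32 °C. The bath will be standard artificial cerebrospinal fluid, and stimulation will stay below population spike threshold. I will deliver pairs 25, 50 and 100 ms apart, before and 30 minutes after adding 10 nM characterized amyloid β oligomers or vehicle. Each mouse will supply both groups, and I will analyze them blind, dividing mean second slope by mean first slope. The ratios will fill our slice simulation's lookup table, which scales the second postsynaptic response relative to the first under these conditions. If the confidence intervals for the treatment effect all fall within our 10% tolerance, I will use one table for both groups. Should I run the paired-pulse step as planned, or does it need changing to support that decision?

With no GABA receptor blocker in the bath, your first pulse will recruit feedforward inhibition, even below population spike threshold. Fast inhibition will still be present at 25 and 50 ms, and slower GABA-B effects will be developing by 100 ms. Your second slope can therefore reflect inhibition and postsynaptic properties as well as facilitated glutamate release. That would complicate a claim that amyloid β changes release probability.

But what does your table need? It scales the second postsynaptic response relative to the first, in this bath and at this temperature, so those influences belong in the number. If the oligomers change the ratio through interneurons, the table should change too. Blocking inhibition would give you ratios for a different preparation from the one you are simulating, and could introduce bursting.

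As for the measurement itself, the first field response should have largely decayed by 25 ms at 32 °C, and any remaining tail will be shallow beside the second response's initial slope. Your weak stimulation limits spike contamination, and dividing mean slopes avoids the upward bias that occasional small first responses give to averaged ratios. Drift over 30 minutes is covered by comparing the change after oligomers with the change after vehicle, while drawing both groups from each mouse keeps animal differences from posing as a treatment effect.

Could noise trick you into merging the tables? Your rule protects against that, because noisy data widen the confidence intervals and make them harder to fit within 10%. I can't tell whether twelve mice will give enough precision without knowing your variability. An interval that crosses the limit would leave equivalence unresolved, without establishing a difference.

I am confident that the measurement suits this decision, though I wouldn't predict which way it will fall. Run the paired-pulse step as planned, calculating the intervals with the mouse as the unit of replication. If all three fall within your tolerance, use one table for these conditions.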